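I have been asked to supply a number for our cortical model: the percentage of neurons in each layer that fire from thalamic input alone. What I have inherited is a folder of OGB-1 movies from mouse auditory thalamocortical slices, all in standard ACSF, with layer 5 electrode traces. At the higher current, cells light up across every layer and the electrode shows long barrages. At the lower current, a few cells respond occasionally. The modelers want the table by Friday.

My first thought is to use the low-current movies, since the barrages are UP states and the camera cannot tell their spikes from thalamically driven ones. But that assumes direct spiking comes in first as current rises. In this preparation the network often ignites first, perhaps from a few excitable deep cells. One set of movies would then give the model far too little drive, and the other far too much. That ordering isn't firmly established, so I will step through currents while recording spikes. If dependable, pulse-locked firing starts well before UP states, standard ACSF may do.

Otherwise I need new recordings with strong input and a quiet network. I will image where the early layer 4 field response is largest and leave an electrode in layer 5, watching the 0.5–3 kHz band for sustained firing. In standard ACSF, I will find a current at which four pulses at 40 Hz give UP states trial after trial, and take a reference movie.

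Then I change the bath to about 4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out phosphate and sulfate. How will I know I have kept the input? At that same current, the early field potential must be unchanged while UP states disappear. If they survive, I come down a little and test both baths again.

I will map in the high-divalent bath, averaging nine or more trials free of UP states and accepting ΔF/F above three baseline standard deviations over about 130 ms. Washout should restore the reference.

A quiet network doesn't prove monosynaptic drive, so I will patch a subset for latency under 10 ms and jitter under 1 ms, calibrate detection against cell-attached spikes, and finally exclude antidromic cells that persist in CNQX plus APV. The table will be late, and it must say that high divalents raise threshold, so the percentages may run low.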